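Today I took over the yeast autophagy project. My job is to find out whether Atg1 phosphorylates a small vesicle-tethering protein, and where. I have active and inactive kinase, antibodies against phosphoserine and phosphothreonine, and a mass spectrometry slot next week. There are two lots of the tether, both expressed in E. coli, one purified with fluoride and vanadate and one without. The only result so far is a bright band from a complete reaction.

That band needs a starting value before I believe it. The tether has no kinase domain, but its bacterial host could have phosphorylated serines, threonines and tyrosines. There is too little evidence to guess the odds, so I'll look.

The inhibitors may have preserved more phosphate in one lot. I'll choose a single lot for everything and blot it untreated, checking every band. If it is positive, phosphatase won't guarantee a clean start, and any stubborn signal could still be real.

My preferred readout is gamma-labelled radioactive ATP, since only fresh phosphate will show. I'll run inactive-kinase, no-kinase and no-tether controls. For antibody blots, I'll stay below saturation, normalise to tether amount and take away the no-kinase value. What remains must repeat and depend on both ATP and active Atg1.

Next week's slot now needs untreated and treated samples, searched for phosphate on all three residues. Atg1 gets credit only where a site emerges or strengthens, and I'll mutate those positions to see whether incorporation drops. Gaps in coverage stay open questions.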